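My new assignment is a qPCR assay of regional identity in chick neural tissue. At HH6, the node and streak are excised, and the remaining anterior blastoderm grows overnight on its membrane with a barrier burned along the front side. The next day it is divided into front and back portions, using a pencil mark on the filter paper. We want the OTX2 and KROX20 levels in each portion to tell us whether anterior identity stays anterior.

Each tube's signal comes from whatever tissue occupies that part of the dish at harvest. That may differ greatly from what started there. An unclosed excision leaves two neural flaps, which can run into each other and double back into the vacant strip. Forebrain then lands in my "back" tube, and homogenising destroys the evidence. No reference gene can correct that.

So the important change comes a day before extraction. I will remove loose yolk and saline, coax the flaps together with an eyelash knife, and dot the membrane with a roughly 250°C soldering iron to enclose the entire explant snugly. Our front-only barrier lets extraembryonic tissue spread elsewhere. Contact and confinement are both needed, since their separate effects are unknown. Last, I will check the seam and mark the axis.

This remedy rests on illustrative images, so I should try several burn distances and verify by time-lapse and whole-mount staining that OTX2 stays in front. At harvest I will photograph the healed seam before cutting, and assay CHORDIN too, analysing positive explants separately.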